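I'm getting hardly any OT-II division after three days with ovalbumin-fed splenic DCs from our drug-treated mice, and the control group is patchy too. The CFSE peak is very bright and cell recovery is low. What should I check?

Check the CFSE labelling first. A very bright peak, low recovery and poor division even in controls suggest that overlabelling is harming the T cells. Try 0.5, 1 and 2 μM at 10 million cells per mL in PBS with 0.1% BSA for five to eight minutes at 37°C. Mix immediately, quench with complete medium and wash twice. CellTrace Violet is a gentler fallback.

Before using more treated mice, compare labelled and unlabelled OT-II cells with anti-CD3/CD28, control DCs plus 1 μM OVA 323-339 peptide, and control DCs plus ovalbumin. Include your current CFSE dose and count live cells on day three.

If only unlabelled or lightly labelled cells thrive, the dye is responsible. If peptide works but protein fails, titrate ovalbumin from 50 to 500 μg/mL. If only the antibodies work, check DC viability and confirm that the CD4 cells are Vα2 and Vβ5 positive. If everything fails, suspect the T-cell preparation or medium, particularly missing 2-mercaptoethanol, which should be at 50 μM.

Use round-bottom wells with about 50,000 T cells and 10,000 to 25,000 live DCs, and keep a duplicate plate for day four, since OT-II cells can be slow. Once controls divide consistently, compare the groups using equal numbers of viable DCs.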